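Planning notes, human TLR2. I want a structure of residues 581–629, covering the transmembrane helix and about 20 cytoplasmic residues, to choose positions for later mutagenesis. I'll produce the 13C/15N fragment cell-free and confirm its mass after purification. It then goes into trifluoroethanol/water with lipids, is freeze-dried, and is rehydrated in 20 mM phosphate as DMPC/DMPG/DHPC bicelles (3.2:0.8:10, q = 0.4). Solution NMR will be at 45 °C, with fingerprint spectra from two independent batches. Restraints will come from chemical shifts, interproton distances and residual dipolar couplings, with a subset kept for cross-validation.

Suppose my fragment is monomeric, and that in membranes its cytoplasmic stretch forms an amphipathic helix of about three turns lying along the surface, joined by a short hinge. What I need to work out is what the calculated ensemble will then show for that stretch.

The ensemble should show a helix of about 11 residues lying roughly perpendicular to the transmembrane helix, with its hydrophobic face towards the lipid. It should converge well locally, with more spread at the hinge and C-terminus.

Chemical shifts and short-range distances will define the helix, and dipolar couplings will constrain its relative orientation. Is a q = 0.4 bicelle large enough to hold it? Three turns span about 1.6 nm, against a lipid patch roughly 3–4 nm across, and the deformable rim offers further headgroup surface, so crowding is unlikely to force a different structure. The hinge and lipid-facing residues will be sensible positions for mutagenesis.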